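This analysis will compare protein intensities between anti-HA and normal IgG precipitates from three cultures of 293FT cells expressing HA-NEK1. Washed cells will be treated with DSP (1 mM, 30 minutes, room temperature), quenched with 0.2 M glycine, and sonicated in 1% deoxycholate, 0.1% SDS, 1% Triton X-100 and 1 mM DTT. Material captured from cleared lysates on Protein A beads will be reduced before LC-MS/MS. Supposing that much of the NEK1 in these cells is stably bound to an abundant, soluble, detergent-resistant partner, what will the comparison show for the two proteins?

Let's start with what an anti-HA pull-down needs. It works best on soluble complexes that expose the tag and survive lysis and washing. Our partner is soluble and stably bound, with resistance to detergent, so the complex should remain in the cleared lysate.

Could DSP spoil the tag? It reacts mainly with primary amines, and the HA sequence, YPYDVPDYA, contains no lysine. Crosslinking nearby could hide some tags or trap some NEK1 in material that pellets, but we would have to lose nearly all accessible bait to erase enrichment over IgG. That is unlikely with 1 mM DSP for 30 minutes, followed by quenching and sonication.

We should also consider the DTT, because DSP contains a reducible disulfide. Even 1 mM can cleave some crosslinks during lysis and capture, which would matter for fleeting contacts held together only by DSP. Our stable, detergent-resistant complex does not depend on those links, and antibodies generally tolerate this much DTT in a cold incubation. After the final reduction, both proteins should yield plenty of unmodified peptides for identification.

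We therefore expect both NEK1 and its partner to be clearly enriched in the anti-HA precipitates across the three cultures. NEK1 should be low or absent with IgG. The abundant partner may show some background there, giving it a smaller enrichment ratio, but binding to much of the captured NEK1 should put it well above that background.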